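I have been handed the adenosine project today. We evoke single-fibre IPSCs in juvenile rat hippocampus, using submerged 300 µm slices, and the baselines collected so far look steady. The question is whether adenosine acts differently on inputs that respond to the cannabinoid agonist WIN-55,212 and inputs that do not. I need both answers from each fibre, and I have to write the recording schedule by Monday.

These amplitudes come from successive treatments of one fibre, so lingering WIN would contaminate my adenosine measurement. Long applications do linger, but classification needs only partial suppression. I will give 1 µM for just 2 minutes at 10-12 ml/min and 32 °C, look for an averaged dip of roughly 40%, and wash for about 5 minutes without antagonist. Support for this recovery is thin, so adenosine goes on only after I see a stable return to baseline. Failing that, I will extend the wash or drop the cell.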